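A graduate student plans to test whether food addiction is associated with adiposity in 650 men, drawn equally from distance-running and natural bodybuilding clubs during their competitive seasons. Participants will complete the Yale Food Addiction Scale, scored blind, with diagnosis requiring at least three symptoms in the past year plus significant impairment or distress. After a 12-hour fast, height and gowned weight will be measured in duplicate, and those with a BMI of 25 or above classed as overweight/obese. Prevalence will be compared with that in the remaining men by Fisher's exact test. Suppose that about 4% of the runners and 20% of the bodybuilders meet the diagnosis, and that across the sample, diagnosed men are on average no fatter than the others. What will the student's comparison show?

BMI is weight divided by height squared, so it counts a kilogram of muscle exactly as it counts a kilogram of fat. In the general population it tracks fatness reasonably well, because much of the variation in weight is fat. Here, both groups are lean during competition, and they differ mainly in muscle. Distance runners typically have a BMI of roughly 20 to 23, while many natural bodybuilders reach 25 or more with very little fat. The overweight/obese category will therefore consist largely of muscular bodybuilders.

That misclassification would merely blur the comparison if it were unrelated to diagnosis, but bodybuilders also meet the criteria five times as often. With 325 men from each sport, there will be about 65 diagnosed bodybuilders and 13 diagnosed runners.

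As a rough illustration, suppose that 60% of bodybuilders and 10% of runners reach a BMI of 25, and that diagnosis is unrelated to BMI within each sport. The heavier group would contain about 228 men, of whom 40, or 18%, are diagnosed. The remaining 422 would include about 38 diagnosed men, or 9%. Fisher's exact test would readily detect that difference, with p on the order of 0.001. The exact gap depends on how many bodybuilders cross the threshold, but its direction should hold. Fasting, duplicate measurements and blind scoring cannot remove it, because the weights themselves are accurate.

The comparison will most likely show food addiction to be significantly more common, roughly twice as common, in the men labelled overweight/obese, even though diagnosed men are no fatter. The association arises because bodybuilders have both more muscle and more diagnoses. To test adiposity, the student should measure body fat directly, for example by DXA, and compare diagnosed and undiagnosed men within each sport.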